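A score that responds to two things will often be credited to just one. Proteasomes, the cell's protein shredders, sometimes splice fragments together. Short test peptides make spliced products seem unusually common, probably because end pieces splice readily and short peptides have proportionally more of them.

Likewise, among fungus-infected Arabidopsis plants, families that stay tall look resistant yet can be the most invaded. Speed of development probably links the two. Length in one case, and pace in the other, slips into the verdict.

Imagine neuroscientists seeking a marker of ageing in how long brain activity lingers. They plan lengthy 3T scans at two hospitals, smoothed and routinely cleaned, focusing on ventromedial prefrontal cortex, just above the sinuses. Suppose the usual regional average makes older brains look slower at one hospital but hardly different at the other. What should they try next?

These groups may differ in how clearly they can be measured, and if clarity affects the score, more volunteers will only sharpen the bias. Like peptide length or plant development, image quality comes along uninvited. Air spaces distort the magnetic field differently in different heads, and whichever group has poorer signal could seem to have slower neurons.

Surprisingly, noisy spots in this region can show longer-lasting fluctuations, possibly because the noise itself is slow. Laboratories report mixed results, so the team should plot persistence against each spot's temporal signal-to-noise ratio. They should then remove that relationship statistically, separately for each hospital, and ask whether the remaining maps, and any age difference, agree.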